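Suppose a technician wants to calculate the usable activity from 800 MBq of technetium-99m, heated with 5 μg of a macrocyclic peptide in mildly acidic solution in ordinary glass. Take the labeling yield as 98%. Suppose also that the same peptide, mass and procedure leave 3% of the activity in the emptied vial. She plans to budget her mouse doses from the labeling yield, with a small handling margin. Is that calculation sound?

Starting activity A divides between the vial and the withdrawn liquid. If a decay-corrected fraction f stays behind, A(1 − f) comes out. Chromatography gives that liquid's labeled fraction p, so usable tracer is A(1 − f)p.

With a few micrograms of even a hydrophilic peptide, f can exceed 0.8. Then Ap badly overstates the dose, and silanized glass with extra carrier is worth trying.

Here f is 0.03, giving 800 × 0.97 × 0.98, or about 760 MBq, against her 784. She should keep her vial and peptide mass and budget as planned, allowing for decay.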